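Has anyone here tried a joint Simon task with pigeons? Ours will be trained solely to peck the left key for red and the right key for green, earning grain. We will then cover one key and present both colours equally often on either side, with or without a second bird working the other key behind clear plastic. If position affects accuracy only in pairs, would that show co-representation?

Best answer: Your comparison relies on subjects sitting out certain trials, although their training never includes that. When only one familiar action remains, it can become the answer to everything, and balanced conditions then tie automatically.

A lone pigeon pecking at every presentation gets 50% on both compatible and incompatible trials. You would credit the companion with creating an effect that the control could never have revealed. This can happen in primates, though labs disagree, and for pigeons it is only a suspicion.

To learn whether your zero is just arithmetic, count pecked trials separately for each bird's assigned and unassigned colours. If both approach 100%, teach go/no-go with central cues, giving grain for correct pecks and correct withholding while gradually lengthening the wait. Retest both conditions, and see whether the effect now appears alone. If the control fails and you cannot retest, report that the data cannot establish co-representation.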